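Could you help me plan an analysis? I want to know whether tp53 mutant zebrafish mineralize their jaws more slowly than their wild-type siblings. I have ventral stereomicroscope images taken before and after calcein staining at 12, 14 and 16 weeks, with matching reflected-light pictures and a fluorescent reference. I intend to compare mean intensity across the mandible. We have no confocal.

A whole-mandible mean could make a skin defect look like a bone defect. Calcein enters the dead keratinized caps of the jaw's breeding tubercles, and p53 loss reduces tubercles, so your mutants could be dimmer with normal bone. Caps also shed, losing their signal within a day and staining again after 7–14 days. Baseline subtraction fixes neither problem.

Exclude them by position. Align each fish's images and, in both sexes, trace the tubercle disc and row on each side using reflected light and fluorescence. Combine the tracings from all three ages, including unstained tubercles, and widen this mask until their glow has faded. Measure the same anatomical stretch of bone in both genotypes, keeping it and your background outside the mask.

Compute F = (mean bone − mean background) / mean reference, then subtract the prestaining value from the poststaining value.

How much the tubercles contribute has not been established, so compare your masked and unmasked numbers. Confirm any genotype difference by micro-CT or histology before calling it poorer mineralization.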